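Dear colleague,

Sparse labeling is meant to light up a few neurons so that each can be traced. A dilute driver virus switches on a second, fluorescent one. But the dilution that serves in the hippocampus can leave infected cerebellar Purkinje cells dark, probably because they take more driver to get started.

Behavioral testers face a related difficulty when they press graded filaments against a rat's skin. Forces that make it lift a paw often draw no response from its chin while it eats, though greater forces do. The mechanisms differ, but each borrowed setting can make a capable system look incapable. I thought of both when reading your plan.

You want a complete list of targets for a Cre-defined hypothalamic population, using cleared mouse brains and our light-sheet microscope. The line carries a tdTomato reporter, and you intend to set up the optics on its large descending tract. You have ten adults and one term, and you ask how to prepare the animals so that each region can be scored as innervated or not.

Notice that your standard of visibility would come from the most visible thing in the sample. Anything needing more signal could then be scored as missing. The descending tract is your hippocampus or paw, fine collaterals are your Purkinje cells or chin, and the reporter supplies the fixed dose. Your list could come out too short. In cortical layer 6b, Ai14 can miss the entire callosal pathway while displaying the thalamic one, probably because sparse axons are too dim. For your cleared brains, that is grounds for checking.

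Please don't treat the big tract as proof of sensitivity elsewhere. Inject a strong Cre-dependent green AAV, on one side only so that crossed branches are recognizable. Adapt the cortical recipe of 200 nL of AAV2-CAG-Flex-ArchT-GFP for three to four weeks, and use clearing that preserves GFP. Include large injections, confirm that green somata are red and within the intended nucleus, and inspect each target as well as its approach. Wherever you still find nothing, write "not detected" and give the injection sites and sizes.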